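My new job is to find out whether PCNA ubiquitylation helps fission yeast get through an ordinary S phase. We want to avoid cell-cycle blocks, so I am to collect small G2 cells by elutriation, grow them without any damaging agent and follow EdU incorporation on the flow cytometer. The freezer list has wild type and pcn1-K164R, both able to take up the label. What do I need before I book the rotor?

Above all, I need two more strains. In undamaged fission yeast, K164R slows bulk replication, whereas deleting the ubiquitin ligase Rad18 does not. The substitution probably harms PCNA itself. Elutriation and EdU won't change what the allele does, so with only this pair I could give ubiquitylation credit it hasn't earned. Labs have had differing results here, which means I should check in our own background.

First, I'll assemble matched wild type, K164R, rad18Δ and rad18Δ K164R, all with the same labelling system, and grow independent cultures of each. I'll add pli1Δ if we also want to test Pli1-dependent SUMOylation.

Second, I'll score when cells become EdU-positive separately from how quickly they accumulate label. Both single mutants enter S phase slightly late, and I mustn't read that as slow progression.

Third, I'll assign to Rad18-dependent PCNA ubiquitylation only the portion of a defect that both single mutants show, and only if the double is no worse than K164R. If K164R is slower than rad18Δ and the double resembles K164R, I'll use rad18Δ and report the excess as unexplained, because these strains can't tell me its cause. If all three mutants are equally slow, and the assay has room to show something worse, K164R is a fair substitute in this assay.

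Fourth, if rad18Δ looks normal, I'll look more closely before dismissing ubiquitylation. Losing Rad18 delays late-replicating regions, reduces PCNA on DNA and increases single-stranded gaps, and total incorporation misses the delay. To see it, I'd sequence a BrdU time course, fit curves and compare local replication in 300 bp bins at 25%, 50% and 75% overall completion. That gives relative timing rather than fork speed.

I'll set up the crosses now and book the rotor for four strains, with rad18Δ as the main mutant.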